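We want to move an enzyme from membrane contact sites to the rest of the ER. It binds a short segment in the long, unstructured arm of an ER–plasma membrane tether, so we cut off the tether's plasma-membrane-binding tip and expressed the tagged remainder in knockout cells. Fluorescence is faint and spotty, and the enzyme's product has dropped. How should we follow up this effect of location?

Faint, spotty signal can arise when a disordered arm loses one anchor and the protein apparently aggregates, as with yeast Ist2. Your drop may therefore reflect lost functional tether. A replacement anchor can rescue localization, but it restores tethering too. To move the enzyme, try grafting just its binding segment, with a spacer, onto a well-behaved ER protein. That design is untested and findings vary among labs, so image several versions beside full-length tether and an ER marker. Require a nuclear ring and binding-site-dependent recruitment before interpreting product levels.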